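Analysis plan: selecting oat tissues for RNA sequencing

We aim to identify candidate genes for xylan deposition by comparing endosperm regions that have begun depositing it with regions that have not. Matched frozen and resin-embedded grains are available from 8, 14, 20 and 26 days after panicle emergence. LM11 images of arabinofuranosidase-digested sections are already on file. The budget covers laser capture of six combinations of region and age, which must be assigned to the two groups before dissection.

Group assignments will come from new, alkali-treated sections. The archived images could place the three to four layers below the aleurone in the negative group, because their xylan can remain hidden after arabinofuranosidase, probably through acetylation. We would then be comparing two xylan-containing tissues, an error that deeper sequencing cannot repair.

1. Serial sections from every age will receive 2 M urea for 30 minutes and a thorough PBS wash.
2. We will optimize NaOH concentration and time, starting from 0.1 M for 30–60 minutes at room temperature. We will adopt the mildest condition at which regional labeling stops rising and sections remain undamaged and attached.
3. Neighboring sections will receive buffer, arabinofuranosidase or lichenase, the last to assess interference from mixed-linkage glucan.
4. All slides will be washed to neutrality with at least three five-minute changes of PBS and blocked in 1% BSA in PBS for 30 minutes. LM11 in blocking buffer will follow for at least one hour at room temperature and overnight at 4 °C, before secondary detection.
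5. Signal on unmasked sections will count as specific only if xylanase digestion and antibody preincubation with wheat arabinoxylan each abolish it.
6. Using fixed acquisition settings, we will score every region at every age. Specific labeling after NaOH will make a region positive regardless of its archived appearance. First detection will be dated afresh, as it may move earlier.
7. Regions that remain blank will be classed as "not detected." We will withhold that classification if maternal tissues label poorly or chemical analysis indicates substantial xylan there.
8. Only then will we select the six samples and fix the expression contrasts.

Support for this approach is qualitative, so the adjacent sections will serve as our own check. Fluorescence intensity will not enter the expression model as xylan abundance. Nor will the gain after NaOH be used as an acetylation score, because ferulate cleavage and wall loosening may also contribute.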